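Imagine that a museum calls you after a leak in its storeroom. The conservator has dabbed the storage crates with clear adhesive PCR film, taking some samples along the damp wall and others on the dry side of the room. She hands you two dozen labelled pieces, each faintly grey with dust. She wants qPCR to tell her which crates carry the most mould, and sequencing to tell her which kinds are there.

Spores can be broken open while they are still stuck to film. As long as the adhesive withstands the beads, you get roughly the DNA you would get by pipetting those spores straight into the tube.

Now, many of you would reach for acetone or ethanol, wash the dust off and dry it down. That can cost you the entire signal, and you would tell the museum that its mouldy crates were clean. We don't know exactly where the loss happens.

So cut three centimetres by one, and curl the piece until only its edges meet, because the beads need a way in. Drop it into a PowerSoil Pro tube with 800 microlitres of lysis buffer. Give it three 45-second bursts at 4.5 metres per second, resting 15 seconds between them. Ice it, repeat the bursts, and ice it again. Finish the kit and elute in about 36 microlitres.

The evidence covers few species, so rehearse with known spore doses, on and off the museum's film. You want similar yields and no clumps of detached glue.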